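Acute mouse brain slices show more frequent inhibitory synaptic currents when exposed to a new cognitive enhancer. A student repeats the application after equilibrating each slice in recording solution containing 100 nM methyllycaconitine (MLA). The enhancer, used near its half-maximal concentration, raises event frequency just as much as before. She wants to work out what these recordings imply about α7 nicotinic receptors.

Dismissing this result for poor brain penetration would put the wrong antagonist concentration into the calculation.

Let a and b be the local agonist and blocker concentrations, each divided by its dissociation constant. Blocker alone occupies f = b/(1 + b). Under competition, agonist occupies a/(1 + a + b). Restoring its original occupancy therefore takes 1 + b, or 1/(1 − f), times as much agonist.

After systemic MLA, little reaches the brain, so f may be below 0.2 even at 10 mg/kg. The shift is negligible, and one needs a blocker with near-total measured occupancy, for instance NS-6740.

Here, however, the bath supplies MLA directly. With a dissociation constant of a few nanomolar or less, b is at least several tens, and so is the fold shift. A half-maximal α7 response should largely vanish.

She should therefore compare paired frequency increases as usual and read their persistence as evidence against α7 mediation. Because reported MLA performance varies, she should check that the same bath abolishes a choline-evoked α7 current.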